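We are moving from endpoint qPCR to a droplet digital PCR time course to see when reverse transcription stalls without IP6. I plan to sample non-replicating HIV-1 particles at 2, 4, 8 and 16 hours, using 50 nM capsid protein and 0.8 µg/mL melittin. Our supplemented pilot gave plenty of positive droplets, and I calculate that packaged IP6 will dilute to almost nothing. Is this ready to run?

Your 0.8 µg/mL melittin stands out. Under roughly 2.5 µg/mL at this input, synthesis may finish without added IP6, so you might see no stall. Lingering membrane may protect the cores, which neither your dilution calculation nor digital counting addresses.

Support for that cutoff is limited, so first run 16-hour endpoints at 1, 2.5, 5, 10 and 20 µg/mL, each with and without 40 µM IP6. Calculate late copies with IP6 over late copies without. Run your time course where this ratio reaches a high plateau and supplemented yield remains good, perhaps at 10 µg/mL.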